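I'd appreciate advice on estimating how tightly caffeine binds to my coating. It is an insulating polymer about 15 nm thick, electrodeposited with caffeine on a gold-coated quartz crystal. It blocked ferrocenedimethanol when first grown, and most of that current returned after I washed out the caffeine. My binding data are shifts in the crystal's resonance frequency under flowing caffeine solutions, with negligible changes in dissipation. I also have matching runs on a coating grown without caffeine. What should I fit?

You can fit a standard binding isotherm. The return of the ferrocenedimethanol current would matter if you inferred binding from a fall in that current, since such a readout requires a probe that the extracted film still obstructs. Your signal is resonance frequency, which responds to mass regardless of how easily a probe reacts.

Subtract buffer drift and take the plateau shift at each concentration. The negligible dissipation change supports treating the shift as proportional to mass. Check that the shifts comfortably exceed noise, because caffeine is light and there is little film to hold it.

Subtract the corresponding control shift, then fit the magnitude of the difference to R = Rmax × C/(Kd + C) by nonlinear least squares. Here C is caffeine concentration and Rmax is the saturating response. Include concentrations on both sides of Kd, inspect the residuals and repeat on independently coated crystals. Report Kd as an apparent value, since imprinted sites vary in affinity and solvent movement can contribute to the shift.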